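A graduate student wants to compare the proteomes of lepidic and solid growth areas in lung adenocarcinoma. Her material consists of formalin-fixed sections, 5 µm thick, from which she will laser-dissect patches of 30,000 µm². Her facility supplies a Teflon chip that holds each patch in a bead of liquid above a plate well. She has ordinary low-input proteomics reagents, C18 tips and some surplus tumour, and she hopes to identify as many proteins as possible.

**Question 1. Should she add the dodecyl maltoside (DDM) found in many low-input recipes?**

She should start without it. DDM is useful in plastic vessels because it keeps protein off the walls. A bead hanging from Teflon touches very little surface, so there is probably little loss to prevent. It is tempting to predict an optimum at some low dose, but identifications here tend to peak at zero and decline as DDM rises. Reduced surface tension may contribute, although the mechanism is unsettled. A trace may slightly raise the share of membrane proteins while still lowering the total.

**Question 2. How should she get from tissue to searchable data?**

She covers each patch with 13 µL of aqueous 25 mM triethylammonium bicarbonate, since stronger buffer is unlikely to help. Open droplets lose about 0.13 µL per minute, so collecting into liquid calls for 15 µL and a 40-minute limit.

She inverts the chip over a prechilled 96-well plate, whose enclosed wells suppress evaporation. She heats it for 40 minutes on a 90 °C block with the block lid off, then allows five minutes of cooling. After adding 2.5 µL of 10 ng/µL trypsin/Lys-C, she digests for an hour at 37 °C with the beads still hanging. She acidifies with 1 µL of 10% formic acid and centrifuges into conditioned C18 tips for one minute at 800 × g. Her search omits fixed cysteine alkylation because nothing was alkylated.

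**Question 3. How can she tell whether this suits her tissue?**

She must test it, because the evidence covers few tissues and varies among laboratories. She prepares at least five matched surplus patches at each of 0%, 0.02% and 0.2% DDM and searches each condition alone. She then compares identifications, coefficients of variation and missed cleavages. Reagent and empty-membrane blanks reveal the background, and every bead should stay suspended, shrinking by only about 1 µL.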